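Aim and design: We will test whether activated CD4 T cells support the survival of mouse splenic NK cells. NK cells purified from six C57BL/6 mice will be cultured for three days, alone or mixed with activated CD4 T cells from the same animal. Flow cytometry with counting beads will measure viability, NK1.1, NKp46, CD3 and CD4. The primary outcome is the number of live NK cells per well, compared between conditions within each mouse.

Surface proteins can move between touching cells, and human NK cells cultured with activated T cells can become CD3-positive and CD4-dim. A CD3-negative gate could therefore undercount our mixed wells. We will dye-label NK cells before plating and count live, labelled NK1.1+NKp46+ singlets, allowing for dilution by division. Dim CD3 or CD4 will be accepted, while events matching T cell brightness in the same well will be excluded. Because this extrapolates from human cells, we will calculate 1 − (strict count/inclusive count) per mouse and use conventional gating if no shift appears.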